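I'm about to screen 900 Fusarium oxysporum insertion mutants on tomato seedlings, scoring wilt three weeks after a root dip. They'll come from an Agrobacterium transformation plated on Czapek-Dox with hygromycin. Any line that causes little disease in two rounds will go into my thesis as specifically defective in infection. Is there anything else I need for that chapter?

You need a growth comparison, because that selection lets through some mutants that barely grow on minimal medium alone. Raise bacteria-free, single-spore cultures of the hits and parent on rich medium. Spot 2 μl of washed conidia (10^7/ml), well apart, on potato dextrose agar and unsupplemented, antibiotic-free Czapek-Dox, then compare colonies after 7 days at 25°C. Weakness on Czapek-Dox alone leaves nutrition as a possible reason for the reduced wilt, while weakness on both indicates a general defect. Set auxotrophy aside for lines matching the parent on both, and confirm their genes by complementation.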